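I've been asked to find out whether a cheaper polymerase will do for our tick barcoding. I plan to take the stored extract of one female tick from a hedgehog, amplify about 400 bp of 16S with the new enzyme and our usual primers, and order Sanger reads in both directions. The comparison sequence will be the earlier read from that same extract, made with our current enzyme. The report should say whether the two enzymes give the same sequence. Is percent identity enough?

Percent identity measures agreement between two sequences, and says nothing about whether the name attached to either is right. That matters whenever I borrow a species name from a database. Ixodes acuminatus 16S, for instance, agrees at every position with mitogenome JN248424.2, which is filed as I. ricinus, so even the strictest threshold lets the wrong name through. If I were identifying this female, I would make sure all plausible species had 16S references, then see whether her amplicon and its best hit clustered with independently identified members of the named species. Failing that, her name would stay provisional while I looked at morphology and COI.

Here, though, the reference is our own read from the same tube of DNA, and no name passes from one sequence to the other. Even if the species written on the tube were wrong, the enzymes would agree or disagree just the same. A tree and a second marker would add nothing to that answer.

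So the ordinary procedure will do. First I'll run the PCR with a no-template control and look for a single band of the expected size and a clean blank. After sequencing, I'll remove primers and poor-quality ends, assemble the two directions, and trim the earlier sequence by the same rules. Then I'll align old and new over their shared region and calculate identity as 100 times the identical positions divided by the alignment length, counting gaps as differences. I'll record that length too, so a short usable read cannot pass for a full one. At any disagreement I'll inspect both chromatograms, and repeat the amplification if the peaks leave it unresolved.

I'm going ahead with the pairwise alignment. If clean reads are identical across the barcode, I'll report that the cheaper enzyme gives the same sequence for this extract.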